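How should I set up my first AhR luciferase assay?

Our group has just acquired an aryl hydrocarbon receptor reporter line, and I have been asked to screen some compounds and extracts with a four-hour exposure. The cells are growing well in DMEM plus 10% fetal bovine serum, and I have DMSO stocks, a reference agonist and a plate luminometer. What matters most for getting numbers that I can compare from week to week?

Take the culture medium off and do the exposure in phosphate-buffered saline (PBS). DMEM is itself an AhR stimulus, possibly through tryptophan products, and even a bottle stored in darkness can lift the baseline by two orders of magnitude or more. Your bovine serum may erase a third of that one week and most of it the next, changing every fold induction.

The day after seeding, rinse gently and add treatments made in warm calcium- and magnesium-free PBS. Use at least triplicates and the same DMSO level everywhere, such as 0.1%. Incubate for four hours at 37°C, look for detachment, then lyse and read. Divide by the average PBS vehicle signal, and check viability in parallel.

Pure adult human serum is the other quiet option, and the one to use for longer exposures. Try your main hits in both, as their order can reverse.

This advice rests on few replicates in carcinoma lines. Check your own baseline on several days: it should be low, steady and barely reduced by the antagonist CH-223191 at 10 µM.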